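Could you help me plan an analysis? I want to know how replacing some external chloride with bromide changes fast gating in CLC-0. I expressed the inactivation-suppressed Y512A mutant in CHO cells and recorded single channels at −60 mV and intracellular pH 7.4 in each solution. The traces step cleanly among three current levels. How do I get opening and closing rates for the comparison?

Your first job is to remove slow-gate closures, which remain frequent in Y512A under these conditions. Some last under 200 ms and pass for fast closures, so trimming visible gaps still leaves the opening rate too low. Any effect of bromide on inactivation could then look like an effect on fast gating.

1. View a copy filtered at 5 Hz to expose slow closures, and idealize a separate 100 Hz copy.
2. For each solution, plot cumulative zero-current dwells semilogarithmically and fit the initial straight portion for τ₀.
3. Delete zero-current events longer than 5τ₀, about 50 ms if τ₀ is 10 ms, along with their entry and exit transitions.
4. Calculate the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). Here Tᵢ is retained time with i pores open, and Nᵢⱼ counts steps from i to j.
5. Repeat with cutoffs from 4τ₀ to 10τ₀, and report the spread and the time excluded.

For further recordings, choose C212S, which inactivates much less at this voltage and pH.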